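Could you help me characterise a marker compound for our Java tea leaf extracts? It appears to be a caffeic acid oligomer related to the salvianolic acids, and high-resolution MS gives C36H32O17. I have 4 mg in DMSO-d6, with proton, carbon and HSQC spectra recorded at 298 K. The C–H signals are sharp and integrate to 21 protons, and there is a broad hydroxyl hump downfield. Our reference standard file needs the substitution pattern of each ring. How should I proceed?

Treat 21 as a lower bound. In these acids, an aromatic or oxymethine signal can broaden into the baseline while the others stay sharp, making a ring look too substituted. Its carbon can vanish too, so your HSQC cannot rule this out.

1. Calculate missing H = formula H − observed C–H − exchangeable H. You have eleven hydrogens to explain, and should not assume that all belong to the hump.
2. Check for couplings without partners. An aromatic doublet of doublets near 8 and 2 Hz requires a meta proton.
3. Most importantly, add a few microlitres of D2O to the same tube and recount against a sharp one-proton signal. OH and COOH signals will fade, but look for peaks that appear, and count even broad ones.
4. If signals remain missing, record HSQC and HMBC near 328 K, reading carbon shifts from the cross-peaks. If broadening persists, try methanol-d4 or acetone-d6.

These conditions rest on very few compounds, so adjust them as needed. Assign the rings once every atom and coupling is accounted for.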